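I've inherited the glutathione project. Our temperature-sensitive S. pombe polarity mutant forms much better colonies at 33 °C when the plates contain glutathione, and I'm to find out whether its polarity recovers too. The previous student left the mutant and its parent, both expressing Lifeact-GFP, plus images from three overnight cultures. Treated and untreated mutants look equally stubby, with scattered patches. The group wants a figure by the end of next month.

I can't call this negative yet. Lifeact changes actin dynamics and can partly correct mutant shape, so both groups may have started partly rescued. Scattered patches don't clear the reporter, because shape can improve while patches stay dispersed. The evidence is thin, resting on one mutant and a qualitative description of suppression, so I need my own test.

1. I'll start with untagged cells and calcofluor, scoring width at the septum, septum curvature, septum number and staining intensity separately. I'll measure growth in those same cultures, since rescue on plates may be absent overnight in liquid.

2. The comparison that matters most has eight groups: wild type and mutant, with and without Lifeact, with and without glutathione. If the untreated mutant looks more normal when tagged, the reporter is suppressing the defect. Growth curves can't answer that.

3. For each biological replicate, rescue is untreated width minus treated width, and masking is untagged rescue minus tagged rescue. I'll report mean masking with a 95% confidence interval. If the tag shifts baseline or response, I'll rely on untagged cells and use phalloidin for actin.

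4. Breakdown could also hide an effect, even in untagged cells. I'll delete a glutathione-degrading enzyme and measure growth across twofold dilutions. Needing a higher dose would point to breakdown products, while stronger rescue would suggest intact glutathione. No change would be ambiguous, as other breakdown steps may suffice.

5. I'll repeat the imaging in that background at an effective dose, including untreated double mutants because the deletion alone can improve shape.

6. I'll supply glutamate, cysteine and glycine and, separately, delete the importer. If intact glutathione acts inside cells, the amino acids should rescue poorly and importer loss should abolish rescue.

Masking wouldn't prove a shared mechanism, and narrower cells wouldn't prove restored patches. If clearly defective untagged cells grow better without improving structurally, the reporter doesn't explain the negative result.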